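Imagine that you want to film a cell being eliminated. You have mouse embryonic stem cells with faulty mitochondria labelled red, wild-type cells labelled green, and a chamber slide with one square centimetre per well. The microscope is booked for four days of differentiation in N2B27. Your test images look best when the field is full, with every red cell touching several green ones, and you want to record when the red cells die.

That beautiful, full field may give you a film in which very little happens. The red cells stay alive through a stress response driven by ATF4. Their green neighbours appear to make them take up more L-proline, which shuts that protection down. Fill the chamber and the proline probably runs out, so the red cells survive despite all that contact.

So put in only about 10,000 cells of each colour. Set up other chambers at half and twice that total, and give each density its own single-colour controls. Every day, even during filming, exchange the same volume of medium containing roughly 0.2 mM proline. Resist adding extra, because excess kills cells without any competitor present.

Expect the action from about day three. On days three and four, work out the red cells' fold increase in company, divide by their fold increase alone, and subtract from one. Take your death timings from the density that scores highest with healthy controls.

Not every laboratory sees this density pattern, so confirm it in your own chambers first.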